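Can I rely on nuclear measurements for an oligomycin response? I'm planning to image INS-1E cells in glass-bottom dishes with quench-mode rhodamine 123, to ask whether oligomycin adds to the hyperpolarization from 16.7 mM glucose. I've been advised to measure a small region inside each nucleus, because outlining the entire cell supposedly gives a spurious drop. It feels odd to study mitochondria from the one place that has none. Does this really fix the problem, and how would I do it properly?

Yes. In INS-1E cells, measuring a nuclear region that is free of mitochondria removes the spurious drop.

It works because quench mode really measures dye leaving or entering the cytosol, and the nucleus tracks that pool. A cell outline does the same job only while mitochondrial fluorescence stays constant. Add oligomycin at high glucose and the mitochondria get dimmer, pulling the cell's signal down while the nucleus stays flat.

Start with optics that resolve both compartments. A widefield 60×, NA 1.4 lens at 0.18 µm per pixel will do. Collect a baseline, raise glucose, add 2 µg/mL oligomycin, and finish with 1 µM FCCP. Repeat in another dish, substituting vehicle for oligomycin.

Next, isolate the mitochondrial signal, for which a spatial high-pass filter is one option, and plot it so you can see the dimming. Combine all the mitochondrial frames into a maximum projection. That gives you a map of everywhere mitochondria have been, and your nuclear regions must avoid all of it. Take the actual readings from the original frames, background-subtracted but unfiltered, and keep the whole-cell readings for comparison.

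Before interpreting oligomycin, make sure your regions show a fall on glucose and a rise on FCCP. If they fail that test, use calibrated, nonquenching TMRM, which needs no nuclear region.

What you get is the overall response of the cell's mitochondria. A level nuclear trace doesn't show that each one kept its potential, since some might depolarize and pass their dye to others.

Finally, compare your dishes. If oligomycin drives both the nuclear and whole-cell signals down beyond vehicle, you have support for added hyperpolarization, and should calibrate if you want its size. If only the whole-cell signal drops, as you should expect here, report no evidence of further overall hyperpolarization.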